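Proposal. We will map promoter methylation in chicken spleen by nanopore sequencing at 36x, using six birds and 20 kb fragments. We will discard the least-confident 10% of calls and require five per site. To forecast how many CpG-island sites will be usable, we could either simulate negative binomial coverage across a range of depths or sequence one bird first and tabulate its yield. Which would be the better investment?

Review. The forecast concerns a pass mark applied uniformly to cases that may differ in how easily they meet it. Real cases of an awkward type tend to fail together. In plant genomics, rejecting every short upstream reading frame that is sometimes fused to its neighbouring coding sequence loses true regulators, because their genes can also make fused transcripts.

Your awkward cases would be sites that seldom yield a confident call. A simulation that scatters failures randomly would predict under 1% extra dropout, and you could promise a much fuller map than you can deliver. With human DNA at this depth, island dropout can be about 10%, probably because the same sites confuse the caller read after read. Unmethylated sites seem to suffer most, which would also inflate promoter averages.

That figure rests on little evidence and may not hold in chickens, so sequence the first bird. Fix one genome-wide threshold, and find the fraction of sites that fall from at least five calls to fewer than five. Tabulate it for islands, promoter classes and GC bins, listing sites that never had five calls separately. Base your forecast on those counts.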